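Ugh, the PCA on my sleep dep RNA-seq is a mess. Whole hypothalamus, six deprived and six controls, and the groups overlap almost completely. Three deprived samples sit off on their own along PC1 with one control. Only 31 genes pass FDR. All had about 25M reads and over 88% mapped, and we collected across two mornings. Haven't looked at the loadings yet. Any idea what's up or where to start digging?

I'd suspect dissection or collection morning, since that cluster contains both groups. Colour the PCA by morning, dissector, extraction batch and RIN, then look at the loadings.

Oxt, Avp, Pmch, Hcrt or Agrp suggest varying dissection boundaries, Prkcd and Tcf7l2 mean thalamus, and Gh or Prl mean pituitary. If PC1 tracks RIN or 3' bias, it's degradation.

Add whichever explains it to your DESeq2 design, provided it isn't confounded with treatment, or use one or two SVA factors if nothing does. Don't drop those four just for clustering apart.

Finally, check that Fos, Arc and Hspa5 go up and Cirbp goes down. If so, the deprivation worked, and a modest list is plausible for such mixed tissue. If not, check sample labels and the deprivation records.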